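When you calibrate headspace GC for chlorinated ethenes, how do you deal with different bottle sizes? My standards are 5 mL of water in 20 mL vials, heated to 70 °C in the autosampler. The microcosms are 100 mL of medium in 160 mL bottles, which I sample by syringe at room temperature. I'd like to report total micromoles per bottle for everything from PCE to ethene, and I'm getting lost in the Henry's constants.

The easiest way is to make standards in the same 160 mL bottles with 100 mL of medium, and sample them exactly like the microcosms. Plot peak area against total micromoles added, and Henry's constants drop out. Your 70 °C curve won't transfer directly, because both partitioning and injection differ.

Add PCE, TCE and DCE from a weighed methanol stock, and VC and ethene by gastight syringe (1 mL is about 41 µmol at room conditions). Make five levels and shake for a few hours at the microcosms' temperature, using PTFE-lined septa to limit sorption.

For other volumes, total micromoles = Cg × (Vg + Vw/H), where Cg is the headspace concentration in µmol/mL, Vg and Vw are gas and liquid volumes in mL, and H is the dimensionless gas/water constant. At 25 °C, approximately:

- PCE has an H of 0.72, so multiply Cg by 200 mL for your bottles.
- TCE is 0.39, giving 315 mL.
- cis-DCE is 0.17, giving 650 mL.
- VC is 1.1, giving 150 mL.
- Ethene is 8.7, giving 71 mL.

Dividing each standard's total by that factor gives a Cg calibration you can use for any bottle size, or after withdrawing liquid. Keep temperatures matched, since H for the chlorinated compounds shifts about 4 to 5% per degree.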